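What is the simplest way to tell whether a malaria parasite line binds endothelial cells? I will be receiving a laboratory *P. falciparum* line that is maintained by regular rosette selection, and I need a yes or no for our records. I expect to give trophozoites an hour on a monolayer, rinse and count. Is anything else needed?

The rosette selection matters here, because a rosetting line can fail that test and still be able to bind. IT/R29 sits near background on HBEC-5i after an hour, yet binds some eight times as much following overnight coculture from rings.

Run both versions. For the overnight one, put unpurified rings at 5% parasitemia and 1% hematocrit in endothelial medium onto chamber-slide monolayers over 70% confluent, at 37°C in 5% CO₂. Use the same medium for the trophozoites, agitate neither, and include known binding and nonbinding lines. Wash both by gravity, with the chambers off and the slides propped face down in warm, bicarbonate-free RPMI at pH 7.2 for 30 minutes. Score ten fields, as binding is patchy.

Is a ring start certain to reveal adhesion? No. Success varies from lab to lab, and the knobless rosetting line IT/PAR+ binds in neither assay.

Choose overnight coculture if it is clearly better, or the hour if both are similarly above background. If only your positive control binds, check for washing losses before recording a no.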